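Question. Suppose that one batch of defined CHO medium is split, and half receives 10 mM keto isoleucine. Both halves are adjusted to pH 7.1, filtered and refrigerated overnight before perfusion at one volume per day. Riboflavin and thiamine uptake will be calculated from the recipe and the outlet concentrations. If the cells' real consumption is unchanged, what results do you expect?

Model answer. The calculation trusts a mixture to keep its composition between preparation and use. Yet unstabilised ingredients can go on changing, even when cold, leaving less of the starting form than assumed. Refrigerated respiratory syncytial virus, for instance, can lose most of one form of a surface protein within days through spontaneous refolding.

Here a concentrated additive waits with dilute vitamins. Which ones suffer has to be known from measurement. Keto isoleucine at 10 mM can remove roughly two thirds of the riboflavin from fresh medium, probably by hastening its breakdown, though that estimate is only semi-quantitative. Thiamine forms adducts when warm but stays essentially undepleted. I therefore expect similar thiamine uptake and falsely high riboflavin uptake in the supplemented culture.

To avoid this, measure riboflavin in each finished medium with a labeled internal standard. Calculate uptake from each culture's own inlet value, and subtract any further loss seen in cell-free medium under culture conditions.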